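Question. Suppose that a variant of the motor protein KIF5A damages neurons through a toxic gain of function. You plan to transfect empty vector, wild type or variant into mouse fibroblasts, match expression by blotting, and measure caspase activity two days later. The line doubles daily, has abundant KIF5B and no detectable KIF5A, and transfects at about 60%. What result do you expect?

Model answer. The host lacks the protein under test, but already makes a close relative that does similar work. In such cells, adding even the normal protein may raise the total activity beyond what is tolerated, so that the reference construct becomes harmful too.

Here KIF5A arrives on top of its paralog KIF5B. The variant may be the only construct that kills, but wild type might kill just as well, and we would then wrongly call the mutation harmless. This is only a suspicion for kinesins, since the evidence for such masking is narrow and its mechanism unproven.

A redundant paralog can hide a toxic gain of function, so I would test all three plasmids with both control siRNA and KIF5B siRNA, given a day beforehand. I would choose a knockdown that leaves empty-vector cells healthy, and confirm depletion and matched KIF5A expression at harvest. Each reading would be divided by that of empty vector with the same siRNA, and the construct-by-siRNA interaction tested across independent experiments. If KIF5B is masking the difference, its depletion should return wild type to baseline while the variant stays toxic.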